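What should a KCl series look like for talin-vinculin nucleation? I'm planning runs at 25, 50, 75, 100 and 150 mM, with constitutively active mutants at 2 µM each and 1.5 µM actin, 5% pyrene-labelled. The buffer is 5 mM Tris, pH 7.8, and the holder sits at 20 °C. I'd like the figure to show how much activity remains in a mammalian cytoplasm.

Best answer: You are walking along one axis toward a destination that differs from your starting point along three. A tolerance limit found that way belongs to the values at which the other variables were held. If they oppose the one you vary, the limit moves when they do.

Along your axis, added ions progressively screen binding. Expect strong stimulation at 25 mM, less at 50 mM and nothing detectable from 75 mM upward. Readers would take that figure to mean that nucleation is impossible at cellular ionic strength.

Yet the same pair stimulates assembly strongly in 100 mM KCl at 37 °C and pH 7.0, so the salt-only series gives a false negative for your question. Warmth and lower pH favour actin assembly and probably give the complex more nuclei to capture. How much each contributes is unknown, so change both.

Keep your 25 mM, 20 °C, pH 7.8 point as the control showing that the complex works. Build the main figure at 37 °C and pH 7.0, starting with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Tris falls about 0.03 pH units per degree of warming, so adjust it warm or substitute MOPS. Normalise every slope to matching actin alone, and if 100 mM is positive, climb toward 150 mM to find the limit, which isn't yet known.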